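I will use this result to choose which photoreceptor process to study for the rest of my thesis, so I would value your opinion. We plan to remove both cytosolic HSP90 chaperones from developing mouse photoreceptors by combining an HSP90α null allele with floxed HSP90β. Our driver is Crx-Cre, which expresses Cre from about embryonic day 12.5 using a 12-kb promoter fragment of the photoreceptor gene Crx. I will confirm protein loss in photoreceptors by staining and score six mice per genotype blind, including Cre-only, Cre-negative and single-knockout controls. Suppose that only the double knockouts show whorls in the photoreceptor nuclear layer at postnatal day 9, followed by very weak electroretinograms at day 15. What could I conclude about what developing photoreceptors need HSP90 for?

Your controls deal well with Cre toxicity and with effects of either allele alone. A defect confined to double knockouts would indicate that the two chaperones cover for each other, and six mice per genotype is reasonable for so large an effect.

The weak electroretinogram says less about mechanism. At day 15, outer segments are still growing, and the response would be small whether photoreceptors had died, failed to build outer segments or lost phototransduction proteins. Since the layer is already distorted at day 9, poor function could simply follow from that earlier damage.

That puts the weight on the whorls, which suggest a failure of tissue organization. The photoreceptor layer is held in order by junctions at its outer surface, made first with progenitors and later with Müller glia, and it also depends on the pigment epithelium. Damage to those neighbors can fold a layer of initially healthy photoreceptors, so it matters where your driver acts. Crx is also expressed in the bipolar lineage, and a promoter fragment need not reproduce the native gene's limits. At embryonic day 12.5, most retinal cells are still progenitors, and even brief Cre expression in one deletes HSP90β from all its descendants. Because HSP90α is absent throughout the mouse, these all become double knockouts too. Your genotype controls would still look normal, and staining would still confirm loss in photoreceptors, even if the whorls began elsewhere.

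You could conclude that cytosolic HSP90 is needed in the cells this driver reaches for normal retinal layering and function, but you could not yet name a photoreceptor process. I am confident of that limit, though unsure whether wider deletion would actually be the cause. Before committing your thesis, map recombination with a Cre reporter in embryonic and day 9 eyes, looking at progenitors, Müller glia, bipolar cells and pigment epithelium. Then examine junctions and cell death in sections taken before whorls appear, and let the first cell type to fail guide your choice.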